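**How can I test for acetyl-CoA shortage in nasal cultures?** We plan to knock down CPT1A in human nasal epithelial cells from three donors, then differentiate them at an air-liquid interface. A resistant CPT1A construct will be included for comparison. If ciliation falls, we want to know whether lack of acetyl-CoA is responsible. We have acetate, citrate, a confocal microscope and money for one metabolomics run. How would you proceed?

**Accepted answer:** Off-target knockdown is the usual objection, but your resistant construct will address that.

The less obvious issue is that the tempting test, feeding back a missing product, introduces a second perturbation. Cells respond to an abundance of a metabolite as well as to its absence, and both can end in the same phenotype.

With acetate or citrate, you might refill the pool, see no cilia return, and mistakenly rule out shortage. Either can prevent mouse airway differentiation at 5 mM with pH corrected. One untested explanation is feedback on fatty acid oxidation. The picture differs between labs, so regard this as something to check in nasal cells.

For each donor, grow control and knockdown cells with and without supplement, equalising sodium and pH. Inspect differentiation in the supplemented controls first. If it suffers, reduce the concentration. Save your metabolomics run until you have a dose that leaves it intact, accepting that a harmless dose may not replenish anything.

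Alongside this, keep CPT1A intact and restrict cytosolic acetyl-CoA from the start of differentiation. Knock down SLC25A1 and ATP citrate lyase separately, or inhibit the lyase with BMS-303141. These approaches can reduce human airway ciliation, whereas other inhibitors may leave mouse ciliation untouched, for unknown reasons. If your cilia are unaffected, make sure that histone acetylation dropped before arguing against a cytosolic shortage.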